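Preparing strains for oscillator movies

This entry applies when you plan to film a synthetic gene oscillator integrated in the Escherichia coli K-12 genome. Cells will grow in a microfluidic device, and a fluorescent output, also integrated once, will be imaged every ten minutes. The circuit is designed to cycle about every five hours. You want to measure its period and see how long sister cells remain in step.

1. **Make mNeonGreen-ASV your first output reporter, whatever tag worked on a plasmid.** The faster AAV and LVA degradation tags can leave nothing to see. In at least one Salmonella strain, they work on plasmids but give no plate reader signal from one chromosomal copy, even with strong expression. With ASV, mNeonGreen stays detectable there and has a half-life of roughly an hour.
2. **Build untagged and AAV controls at the same locus.** Nobody should assume the loss holds for E. coli or microscopy, and different labs have obtained different results.
3. **Image three independent cultures of each beside nonfluorescent cells.** Confirm the untagged signal first, so that you can distinguish a tag problem from a silent circuit.
4. **Measure fading.** Add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, then image every 10 minutes for three hours. Use the tagged-to-untagged ratio, because some proteins go on brightening.
5. **Choose the strain.** If AAV is easily seen, take the tag that best resolves your period. If it is dark, film with ASV as long as its peaks and troughs are distinct.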